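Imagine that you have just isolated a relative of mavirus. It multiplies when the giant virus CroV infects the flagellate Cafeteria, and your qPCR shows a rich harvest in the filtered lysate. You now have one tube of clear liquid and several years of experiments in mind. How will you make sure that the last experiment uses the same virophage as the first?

The genome you counted in that tube can also live in a host chromosome, where it stays quiet until CroV arrives. That lets you preserve it by freezing cells. Freezing the liquid reportedly destroys infectivity, although that claim lacks supporting measurements. Returning to the original host is unreliable too, because it may release a different mixture each time.

So choose a host with no inducible virophages. Filter your lysate twice at 0.22 µm and inoculate with no giant virus present, because you need the cells alive. After a week of passaging, pick a culture whose washed cells average 0.1–0.3 virophage copies per genome, so that most carriers have just one. Clone by limiting dilution, identify carriers by qPCR, and cryopreserve them along with the parent strain.

When you want particles, grow up a vial and add CroV. The first crop will be small, so filter it and amplify once in the parent, using at most one infectious virophage and ten CroV per hundred cells. Much more virophage suppresses its own helper. Trust your archive only after you have recovered and sequenced the virophage from a frozen vial.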